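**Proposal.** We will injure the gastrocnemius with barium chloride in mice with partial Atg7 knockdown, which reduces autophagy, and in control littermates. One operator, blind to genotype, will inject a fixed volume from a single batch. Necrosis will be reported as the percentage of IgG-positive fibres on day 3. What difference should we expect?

**Review.** Unequal injury is the obvious worry, but blinded, standardised injections should prevent it from favouring either group. I am more concerned that one marker is assumed to keep its meaning in an altered cellular state, where additional populations may carry it. CD33, for example, indicates committed blood cells in postnatal marrow, but appears broadly on stem and progenitor cells in fetal liver.

Here the additional population would be living fibres with permeable membranes. You might see a higher percentage after knockdown, and overstate how much autophagy protects against death.

After cardiotoxin, fibres in one Atg16L1 hypomorphic line can admit IgG and internalise dystrophin across most of the muscle, yet apparently survive. Your gene and injury differ, so treat this as a possibility to test. Image complete sections, and list positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate as leaky rather than necrotic. Budget for another cohort around day 6. If those fibres survive, their zone should be full-sized, IgG-negative and peripherally nucleated, without embryonic myosin.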